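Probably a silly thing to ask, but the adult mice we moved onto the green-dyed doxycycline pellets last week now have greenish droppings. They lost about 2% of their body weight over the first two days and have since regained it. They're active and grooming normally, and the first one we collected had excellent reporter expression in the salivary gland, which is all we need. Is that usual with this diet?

Yes, that's quite usual. The green is just food dye passing through, and a dip of about 2% is typical while mice get used to an unfamiliar pellet. With their weight back, normal behavior and good reporter expression, there's nothing to change.

Carry on with routine weighing, keep the stock cool, dry and dark, and refresh the hopper about weekly. The droppings should return to normal within a few days of going back on ordinary chow. It's worth noting the dyed diet on the cage cards so the animal staff aren't surprised by the color.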